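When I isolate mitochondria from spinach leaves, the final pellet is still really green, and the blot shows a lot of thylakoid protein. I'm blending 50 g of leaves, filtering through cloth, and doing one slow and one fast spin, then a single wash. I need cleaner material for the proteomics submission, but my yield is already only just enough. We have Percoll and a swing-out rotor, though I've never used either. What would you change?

I'd replace your wash with a Percoll step gradient. Thylakoid fragments pellet with mitochondria, so more washing won't remove them, but they separate well by density. Expect to lose perhaps half the mitochondria, so start with 100 to 150 g of leaves and practice once.

1. Use fresh, deribbed leaves kept dark overnight to deplete starch. Keep everything at 4 °C.
2. Blend in four volumes of 0.3 M sucrose, 50 mM MOPS (pH 7.5), 2 mM EDTA, 1% PVP-40, 0.2% BSA and 5 mM fresh cysteine. Use three 3-second bursts, since longer blending shreds chloroplasts. Re-extract the cloth residue for extra yield.
3. Spin at 2,000 g for 5 minutes, then spin the supernatant at 15,000 g for 15 minutes. Resuspend with a soft paintbrush in wash buffer (0.3 M sucrose, 10 mM MOPS, pH 7.2), because clumps drag thylakoids through the gradient.
4. Layer 5 mL of 40%, 20 mL of 23% and 10 mL of 18% Percoll, bottom to top, each with the same final sucrose and MOPS. Load 1 to 2 mL on each of two to four balanced tubes.
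5. Spin at about 40,000 g for 45 minutes with the brake off. Check your rotor and tube ratings first, as many swing-outs can't reach this. A fixed-angle rotor also works.
6. Aspirate the upper green material, then collect the pale band near the 23/40% interface.
7. Dilute tenfold in wash buffer and pellet at 20,000 g for 15 minutes, then repeat twice. The first pellet is very loose, so pipette off the supernatant. Keep BSA out of these washes, as it swamps the mass spectrometry.

Blot equal protein from crude and purified fractions for LHCII and VDAC. If it's still green, halve the load or add a second, self-forming 28% Percoll gradient in a fixed-angle rotor. Also ask the facility for its true minimum, since 20 to 50 µg is often plenty.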